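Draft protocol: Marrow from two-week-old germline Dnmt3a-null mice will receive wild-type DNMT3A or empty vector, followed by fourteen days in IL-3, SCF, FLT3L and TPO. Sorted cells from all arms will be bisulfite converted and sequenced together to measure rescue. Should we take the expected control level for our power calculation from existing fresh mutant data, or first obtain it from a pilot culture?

Comments: Batch differences would be the common objection, but all arms are processed together.

Restoring an activity also raises the question of whether the controls can furnish it themselves, which would narrow the difference you are trying to detect. Progenitors with functional DNMT3A, even R878H heterozygotes, partly remethylate on empty vector, probably because culture keeps that enzyme abundant. Fresh values then promise too large an effect.

This requires DNMT3A, however, and yours have none. A germline knockout also leaves no cells that escaped deletion. Null controls change little in this medium over this period, so the pilot would spend mice for little gain.

1. Define regions from the fresh null and wild-type data.
2. Use the fresh null mean as the expected control in your power calculation.
3. Run both arms as drafted, and compare them at those regions.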